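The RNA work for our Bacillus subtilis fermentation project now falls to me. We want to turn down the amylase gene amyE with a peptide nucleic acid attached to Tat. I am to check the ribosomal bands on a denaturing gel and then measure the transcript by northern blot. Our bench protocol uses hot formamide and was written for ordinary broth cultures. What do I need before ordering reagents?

I need an extraction judged on conjugate-treated cells. In Tat-PNA-treated Salmonella, hot formamide shifts the 23S and 16S bands despite working on untreated cells, whereas lysozyme followed by RLT gives normal bands. For Bacillus I can assume neither safety nor failure, but the second method is an inexpensive default.

I'll use 0.5 mg/ml lysozyme in TE, pH 8.0, for 5 minutes at room temperature, then 3.5 volumes of RLT, ethanol to 60% and miRNeasy columns. I'll run working-dose targeting and scrambled samples beside water and free Tat, and start blotting once their ribosomal bands align.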